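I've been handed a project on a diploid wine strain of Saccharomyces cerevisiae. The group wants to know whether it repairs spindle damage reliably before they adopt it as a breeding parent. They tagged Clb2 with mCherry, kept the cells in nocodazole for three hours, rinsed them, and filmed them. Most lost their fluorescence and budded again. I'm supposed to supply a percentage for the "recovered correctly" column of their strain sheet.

What catches my eye is that Clb2 is the only reporter after a long arrest. Its fall tells me that APC/C switched on, which can happen while kinetochores are still signalling. In laboratory yeast, such slippage can make up more than half of complete degradation events even with the drug gone. Rinsing may actually encourage it, since modelling suggests that the last few unattached kinetochores hold the arrest poorly. Rebudding settles nothing, because slipping cells can divide too.

For now I can enter only "APC/C activated, attachment unknown, slippage may predominate".

I need to add Mad2-GFP and film again from G1. I'll deconvolve and maximum-project the stacks, run a Laplacian-of-Gaussian filter, and use each cell's peak as its localization index. My cutoff will be 1.1 times the highest G1 value. Cells above it when Clb2 starts its sustained fall have slipped, and those below have satisfied the checkpoint. Arrested cells and partial degraders get their own columns.

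I can't borrow a laboratory strain's proportion for this diploid. And since Mad2 only stands in for attachment, I'll also follow a marked chromosome through division.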